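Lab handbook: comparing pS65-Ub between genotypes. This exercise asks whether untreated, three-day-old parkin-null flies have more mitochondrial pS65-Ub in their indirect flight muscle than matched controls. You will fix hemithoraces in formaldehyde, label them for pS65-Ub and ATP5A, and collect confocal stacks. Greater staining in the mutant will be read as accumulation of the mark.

1. Fix and stain the muscle in place, handling both genotypes together. This keeps the swollen, disrupted mitochondria that carry pS65-Ub in the specimen, where you can see them.

2. Check that nothing in your workflow isolates organelles. Crude mitochondrial fractions from untreated parkin nulls fail to show the large increase that whole-animal lysate reveals, so fraction work calls for a comparison with direct lysis. Hemithoraces undergo no extraction, and immunostaining shows the accumulation, so that comparison is unnecessary here.

3. Stain Pink1-null muscle in the same session. It shows how much fluorescence to regard as background.

4. Hold laser power, gain and imaging depth constant, and avoid saturation. Otherwise, differences in acquisition can pass for differences between flies.

5. Choose fields by anatomical position, and include misshapen mitochondria. The more intact ones lack the mark, so selecting for neat morphology would bias the measurement.

6. Average the fields for each animal, since the fly is the replicate. Compare genotypes as usual, and report greater specific staining as pS65-Ub accumulation.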